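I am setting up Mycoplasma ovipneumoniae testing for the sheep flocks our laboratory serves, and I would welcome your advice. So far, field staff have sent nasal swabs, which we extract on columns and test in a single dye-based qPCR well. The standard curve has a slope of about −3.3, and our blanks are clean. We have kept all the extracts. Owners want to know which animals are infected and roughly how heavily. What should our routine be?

Make two changes, because your present routine could be missing most infections.

First, retest the stored extracts, especially the negatives, undiluted and diluted tenfold. Purified nasal DNA can suppress amplification completely, so the weaker template may detect several times more sheep. Either well qualifies if it melts at the expected temperature.

Second, move to nasopharyngeal sampling, since most carriers can remain undetected in nasal swabs despite dilution. Have trained staff guide a long swab ventromedially through one nostril, using the distance to the inner corner of the eye as the depth. These samples offer more organism, less background DNA and less inhibition.

For each pair, calculate ΔCq = diluted Cq − neat Cq. A result clearly under 3.3, or amplification only after dilution, points to inhibition. For those samples, multiply the diluted estimate by ten, and use a further dilution or a spike to check for residual inhibition.

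Support for this comes from one kit and assay. Compare how many positives each template alone finds, and keep neat DNA if dilution rescues none and ΔCq is normal.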